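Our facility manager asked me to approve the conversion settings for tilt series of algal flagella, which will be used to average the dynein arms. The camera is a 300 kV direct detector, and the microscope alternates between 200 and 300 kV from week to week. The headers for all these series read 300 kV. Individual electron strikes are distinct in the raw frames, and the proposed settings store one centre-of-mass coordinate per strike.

What matters is which week these came from. Below its design voltage, this camera would be expected to give more sprawling strikes, with weak stray charge biasing their centres of mass. For a 200 kV run, I would consider assigning 1/N per pixel to strikes covering N pixels, starting at five.

The headers all say 300 kV, so that excess of large strikes does not arise and recounting would offer little. One centre of mass per strike is appropriate. I will approve the settings as proposed.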